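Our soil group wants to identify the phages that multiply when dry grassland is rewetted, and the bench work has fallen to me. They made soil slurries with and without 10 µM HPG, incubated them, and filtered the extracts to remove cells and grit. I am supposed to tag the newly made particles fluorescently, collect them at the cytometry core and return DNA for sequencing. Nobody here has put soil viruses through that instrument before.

Start with a six-hour click under argon, using just 0.1 µM dye. That is my plan because detection will decide whether this job succeeds. A phage offers very little protein to label, and the half hour I would give bacteria may leave it indistinguishable from noise. The longer reaction can improve both brightness and background while leaving sequenceable DNA. Scarce dye probably sticks less where it shouldn't, though the fall in background is not understood.

First I'll concentrate both extracts on 100 kDa filters and rinse three times with PBS passed through a 0.02 µm filter. Next I'll bubble argon through all buffers and reagents, which keeps copper in its catalytic Cu(I) state and should spare the DNA. Each fresh reaction will be about 250 µL, containing 0.1 µM AF647-picolyl-azide, 0.5 mM CuSO₄, 2.5 mM THPTA, 25 mM aminoguanidine and 25 mM sodium ascorbate. The tubes will spend their six hours closed, with little headspace, in a dark drawer at room temperature.

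Afterward I'll remove the reagents on 100 kDa filters, add SYBR Gold and keep everything at 4 °C, sorting within 12 hours. On a plot of AF647 against side scatter, the equally long no-HPG reaction will set my threshold. I'll look for both stains on sorted particles under the microscope, then lyse the collection by liquid nitrogen freezing and alkali and run multiple displacement amplification.

Support for this timing is limited and comes from seawater. Before committing the soil extracts, I'll give portions of each 30 minutes or six hours and compare separation without touching the instrument settings. I'll also compare viral contig recovery at equal particle counts and read depth. The short version is acceptable only if it clearly resolves the labeled population. I must also warn the group that RNA viruses and genomes below 10 kb may be missed.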